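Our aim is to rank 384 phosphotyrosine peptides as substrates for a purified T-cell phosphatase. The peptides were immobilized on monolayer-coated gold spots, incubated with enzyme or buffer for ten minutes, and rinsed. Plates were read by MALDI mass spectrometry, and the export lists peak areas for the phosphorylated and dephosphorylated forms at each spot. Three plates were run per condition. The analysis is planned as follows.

The ranking will come directly from the enzyme and buffer comparison. Surface assays need masking controls when activity is inferred from lost antibody staining, because bound enzyme can hide a phosphate that is still there. Here the dephosphorylated product has its own peak, 80 Da below the starting peptide, and protein covering a spot cannot create that peak. Urea stripping and anti-enzyme staining are therefore unnecessary.

For each spot with adequate total signal, we will calculate conversion as product area / (product area + phosphopeptide area). We will subtract the same peptide's mean buffer value to allow for any unphosphorylated material present at the start. Peptides will be ordered by mean corrected conversion, with the standard deviation across plates shown.

The two forms may ionize differently, so conversion will serve as a relative measure. Peptides near completion will be treated as tied, since a single time point cannot separate them. Those with product reproducibly above buffer will be reported as substrates under these conditions, ranked within the library offered.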